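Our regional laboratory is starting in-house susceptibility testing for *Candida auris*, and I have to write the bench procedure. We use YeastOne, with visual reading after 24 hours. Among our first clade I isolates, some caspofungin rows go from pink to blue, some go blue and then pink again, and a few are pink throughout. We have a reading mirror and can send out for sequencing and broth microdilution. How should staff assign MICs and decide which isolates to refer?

Build the procedure around the rows that are pink throughout, since these cause the serious errors. The dye detects metabolic activity, which can persist after caspofungin has checked growth. An *FKS1* wild type can therefore have the same color pattern as a mutant, and the standard endpoint would put both above 8 mg/L.

1. Verify that the drug-free control has grown and turned pink.
2. Wherever the caspofungin row changes color, use its first purple or blue well. Disregard any return to pink, which is common in wild types.
3. Where it never changes, use the magnifying mirror to compare each well bottom with the control. Assign the MIC to the lowest concentration with growth reduced by about half, even though that well is pink. Assign an off-scale value only when no well qualifies. Document the endpoint used.
4. Score anidulafungin, micafungin and fluconazole by color only. Extending growth reading to them makes more resistant isolates appear susceptible.
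5. Refer any isolate with anidulafungin or micafungin above 0.25 mg/L for *FKS1* sequencing or confirmatory testing. Waiting for the tentative CDC breakpoint of 4 mg/L would miss many mutants. Never let caspofungin decide resistance by itself.

Validate this before use, because growth reading is subjective and departs from the manufacturer's instructions. Assemble sequenced mutants and wild types, including some with fully pink rows. Have two blinded readers record both endpoints, and set up reference microdilution from the same suspension. Count false resistance and false susceptibility against both the reference and the genotype, since the reference also misses mutants.

The supporting evidence is narrow, especially outside clade I, and does not include patient outcomes. Describe 0.25 mg/L in your procedure as a referral threshold, and check that it catches your known mutants.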